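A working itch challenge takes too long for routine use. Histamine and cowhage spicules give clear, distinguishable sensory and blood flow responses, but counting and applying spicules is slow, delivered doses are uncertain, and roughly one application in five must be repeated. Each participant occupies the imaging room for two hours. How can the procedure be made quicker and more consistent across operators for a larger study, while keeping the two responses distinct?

I would replace the spicules with measured liquid doses, using histamine for one response and BAM8-22 for the other. This removes the counting and most failed applications. Avoid injecting cowhage extract, which can cause a large flare and more pain, probably by reaching deeper mechano-insensitive C fibres that spicules miss.

1. Have pharmacy prepare coded syringes for 50 µL intradermal injections, with matching vehicle. Reasonable pilot doses are 1 to 10 µg of histamine and 2 µg of BAM8-22 (0.04 mg/mL). You will need an ethics amendment and material suitable for injection.
2. Keep the BAM8-22 dose low, because excess can activate mast cells and produce a wheal and flare, erasing the distinction. A small local pink spot is acceptable. β-alanine at 8.9 mg/mL also itches without widespread flare.
3. Standardise depth and position with a fine needle and site template, and train operators to raise a consistent bleb.
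4. Move consent, rating practice and acclimatisation to an adjoining room at the same temperature. Record two minutes of baseline and ten of response per site, alternating arms once itch has faded. Aim for about 45 minutes of room time.
5. Compare the old and new methods in about ten people with two operators, checking itch, flare area and failure rate. BAM8-22 is not identical to cowhage, so avoid pooling their results.

If injections are impractical, or you need cowhage itself, give histamine by 1% skin prick or iontophoresis and prepare applicators in batches with a fixed number of cowhage spicules. The dose remains less certain, but the slow work happens before anyone arrives.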